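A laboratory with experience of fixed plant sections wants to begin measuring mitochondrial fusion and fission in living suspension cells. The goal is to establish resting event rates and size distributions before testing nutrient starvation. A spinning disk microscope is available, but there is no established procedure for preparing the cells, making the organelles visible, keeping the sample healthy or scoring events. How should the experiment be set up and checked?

Use a stable line expressing matrix-targeted Dendra2, because spread of photoconverted protein distinguishes fusion from contact. Without targeted 405 nm illumination, use mitochondrial GFP and score fusion cautiously. MitoTracker at 100 nM suffices for practice imaging, but take resting sizes from unstained cells, since MitoTracker Red can exaggerate length in Arabidopsis. Its effect in your cultures is uncertain, so check stained against mock-stained cells in the green channel.

Settle cells, three days after subculture, on polylysine-coated glass dishes in shallow conditioned medium at growth temperature. With a 60× or 100× objective, collect shallow stacks every two to three seconds for five minutes at minimal power.

Measure sizes from first frames. Score fusion as content mixing and fission as lasting separation, per mitochondrion per minute, in about fifteen cells from each of three cultures. Have two people score blind.

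Resting rates should roughly balance. If streaming slows or mitochondria round up, reduce illumination and improve aeration. For starvation, include identically washed, osmotically matched fed controls.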